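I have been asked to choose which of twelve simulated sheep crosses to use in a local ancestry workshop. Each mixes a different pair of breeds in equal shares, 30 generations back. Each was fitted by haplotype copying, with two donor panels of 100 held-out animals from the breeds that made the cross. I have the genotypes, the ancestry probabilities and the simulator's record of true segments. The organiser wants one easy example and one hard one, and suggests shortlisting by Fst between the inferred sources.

Is divergence a fair guide here? It can fail in real populations, where the sources are unobserved and the model sees them only through whatever donors happen to be available. If every panel is about equally related to both sources, even very different sources are hard to separate. In that situation I would measure the panel contrast, Rst, before trusting a ranking.

But these panels come from the very breeds that were mixed, so each source has its own direct representative. Panel size, date and mixing proportion are also the same throughout. Greater divergence should therefore make segments easier to assign, and the organiser's suggestion is sound. I will go ahead as follows.

1. I will reconstruct the partial source genomes by assigning each segment to its most probable ancestry. With equal contributions, both sources should receive plenty of material.

2. I will estimate Fst between the sources with the Weir–Cockerham estimator. The number of haplotypes assigned to each source changes along the genome, so I need site-specific counts. I will sum the numerators and denominators across sites before dividing.

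3. I will sort the twelve crosses by Fst, shortlisting the top few as easy examples and the bottom few as hard ones.

4. I will calculate expected accuracy for the handout. For haploid ancestry probabilities X at G positions, E[r²] ≈ [ΣX² − (ΣX)²/G] / [ΣX − (ΣX)²/G]. For diploid animals, I use X = X₁ + X₂ and add 2ΣX₁X₂ to the denominator.

5. I will also calculate the squared correlation between inferred and true ancestry, since expected accuracy assumes a correct model and the truth is already on disk. That will settle the final pick within each shortlist.

Crosses with similar Fst may swap places by chance, which hardly matters when I am choosing from opposite ends. I will tell the organiser that we are shortlisting by Fst.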